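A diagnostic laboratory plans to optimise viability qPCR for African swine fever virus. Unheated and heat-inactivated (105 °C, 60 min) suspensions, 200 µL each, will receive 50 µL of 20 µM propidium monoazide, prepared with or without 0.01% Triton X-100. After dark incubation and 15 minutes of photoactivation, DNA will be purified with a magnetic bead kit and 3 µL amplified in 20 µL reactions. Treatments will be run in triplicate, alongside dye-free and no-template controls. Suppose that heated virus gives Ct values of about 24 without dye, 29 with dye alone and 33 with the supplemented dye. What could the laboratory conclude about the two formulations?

Propidium monoazide enters damaged particles and, once photoactivated, modifies their DNA so that it is poorly recovered and amplified. A larger Ct increase in heated virus therefore means better suppression of signal from inactivated material. Dye alone adds about 5 cycles, roughly a 30-fold reduction if amplification is efficient. The supplemented dye adds about 9 cycles, roughly a 500-fold reduction.

Could Triton X-100 produce the extra 4 cycles simply by inhibiting the PCR? Adding 50 µL of 0.01% to 200 µL of sample gives only 0.002%. The bead washes then remove nearly all of that, and the eluate is diluted almost sevenfold in the reaction. Even with no purification, the final concentration would be about 0.0003%, whereas some PCR buffers deliberately contain 0.1%. Inhibition is not a credible explanation for the shift. The reasonable interpretation is that the detergent helps the dye reach DNA within heat-damaged particles.

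A difference of 4 cycles is also far larger than the usual scatter among triplicates, which is typically around half a cycle. A Ct of 33 still represents some amplifiable DNA, so suppression is strong but incomplete. The unheated samples already in the design supply the other half of the comparison, because the most useful formulation gives the widest separation between intact and inactivated virus.

With consistent replicates and clean no-template controls, the laboratory could conclude that the Triton-supplemented dye suppresses signal from heat-inactivated virus roughly 16 times more effectively than dye alone, leaving about 0.2% of the original signal compared with about 3%. It is the formulation to take forward, provided the unheated samples stay close to their dye-free Ct.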